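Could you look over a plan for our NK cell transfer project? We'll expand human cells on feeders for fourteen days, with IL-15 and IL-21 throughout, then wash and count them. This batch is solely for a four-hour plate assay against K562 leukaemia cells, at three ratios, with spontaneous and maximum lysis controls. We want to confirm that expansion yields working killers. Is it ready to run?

Your cells enter the test directly from a stimulating culture. A wash removes a stimulus much faster than cells stop responding to it, so I'd ask what that lingering response could spoil.

It becomes harmful when there is a recipient to make ill. In irradiated IL-15 transgenic mice, cells prepared like yours can cause marked weight loss within 48 hours, probably through their activation. That is why batches for injection get two to four cytokine-free days first.

This batch only meets target cells in a plate. Cytokine-activated NK cells are standard effectors in a short K562 assay, and their killing is exactly what you want to measure. Keep the cytokines in until harvest, wash, and run the assay as written.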